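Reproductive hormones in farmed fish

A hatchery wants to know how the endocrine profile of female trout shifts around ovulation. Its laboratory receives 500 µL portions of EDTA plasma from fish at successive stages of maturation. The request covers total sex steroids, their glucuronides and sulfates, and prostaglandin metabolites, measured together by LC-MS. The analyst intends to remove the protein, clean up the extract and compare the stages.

A hurried analysis could report a scarce hormone as undetectable when part of it had simply been thrown out with the protein pellet. Treating the plasma with phosphoric acid to loosen binding can deepen the loss. The better course is to break down the proteins enzymatically before they are precipitated, which probably liberates compounds that would otherwise be buried.

**Digestion.** Allow internal standards 5 minutes of mixing with the 500 µL sample at 4 °C. Introduce 10 µL of 20 mg/mL proteinase K and 10 µL of 0.25 M calcium chloride, for about 0.4 mg/mL and 5 mM respectively. Agitate the unacidified mixture briskly for 15 minutes at 37 °C.

**Precipitation.** Follow with 250 µL of 0.1 M zinc sulfate and 500 µL of cold methanol. Working at 4 °C, shake for 10 minutes, then pellet the solids at about 3,200 × g for 10 minutes. Skipping this stage risks column fouling.

**Extraction.** Bring 750 µL of the clear liquid to about 25% methanol with 450 µL of water. Pass it through a conditioned 20 mg HLB bed, rinse with 1 mL each of water and 5% acetonitrile in that order, and collect in 1 mL of acetonitrile. Partitioning into MTBE instead would sacrifice essentially all conjugates and around nine-tenths of the prostaglandin metabolites.

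**Verification.** The evidence is slim, and fish plasma cannot be assumed to behave like human plasma. Process enzyme-treated and untreated portions fortified at three levels. Express each raw area as a percentage of that obtained by fortifying after extraction, allowing for the supernatant left behind. Ratios to internal standards are unsuitable because shared losses cancel. Since added hormone may bind differently from native hormone, compare unfortified samples from immature and ripe fish as well. Check that yields level off with incubation time, that the enzyme contributes no interfering peaks, and that a reference plasma reads correctly.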